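S0859 is meant to reveal what sodium-bicarbonate transporters do in neurons. At a working concentration, it can also silence GABA-A receptors, which carry inhibitory signals. A change in network firing may therefore be blamed on transport when the receptors are responsible.

Streptomycin is put on leaves to halt protein synthesis in chloroplasts. It also delays removal of the protective pigment zeaxanthin, although the enzyme concerned is made outside them. Possibly that enzyme responds to stalled repair of the photosynthetic machinery.

The mechanisms differ, but each treatment alters something presumed untouched.

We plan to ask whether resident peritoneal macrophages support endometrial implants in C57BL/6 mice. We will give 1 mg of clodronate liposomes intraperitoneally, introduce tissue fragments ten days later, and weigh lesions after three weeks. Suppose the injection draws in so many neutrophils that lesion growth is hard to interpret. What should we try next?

Even with inflammation solved, a single manipulation would be standing in for the loss of a single population. Such a comparison sums everything the manipulation changes.

| Tool | Intended target | Also affected |
|---|---|---|
| S0859 | Transporters | GABA-A receptors |
| Streptomycin | Chloroplast protein synthesis | Pigment removal |
| Liposomes | Cavity macrophages | Kupffer cells and apparently omental macrophages |

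If those other macrophages favour lesions, we will overestimate the cavity's support. If they restrain lesions, we could miss it.

Lowering the dose to 0.0625 mg clears resident cavity macrophages without overt neutrophilia, yet does not confine depletion. Most Kupffer cells are gone in 24 hours, and TIM4-negative successors later make counts look normal.

- Dilute 12.5 µl of 5 mg/ml stock to 250 µl with PBS.
- Examine lavage, liver and omentum at 24 hours, implantation and endpoint.
- Record totals and TIM4-positive fractions, first splitting omental macrophages by CD102.
- Return 100,000–200,000 purified congenic cavity macrophages on day eight and look for rescue, checking the omentum for donor cells before calling the effect local.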